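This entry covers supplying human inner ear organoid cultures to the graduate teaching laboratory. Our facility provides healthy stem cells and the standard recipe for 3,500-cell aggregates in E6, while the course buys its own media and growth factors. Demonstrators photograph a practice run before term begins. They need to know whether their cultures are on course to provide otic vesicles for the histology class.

The practice photographs capture an outer epithelium that forms as aggregates respond to day 0 BMP-4. Its thickness lets demonstrators set their own dose.

1. Record the BMP-4 supplier and lot. Our dose should suit other healthy lines, but different preparations reportedly need anywhere from 1.25 to 20 ng/mL, so copying it is unreliable.
2. Prepare 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL conditions, because a narrow series could miss a sixteenfold shift.
3. Photograph about ten aggregates from each on day 3. Later, dense tissue may obscure the layer.
4. Measure the layer at three points per aggregate to even out local variation, then average by aggregate and condition.
5. Adopt the concentration giving closest to 36 µm, the thickness associated with otic induction (SD about 6 µm). Lower the dose if the layer is too thin, since BMP-4 thins it.
6. Stain around day 21 for vesicles with CDH1, TFAP2A, SOX10, SOX2 and SIX1. Findings vary between labs, so the target needs local confirmation before the class relies on it.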